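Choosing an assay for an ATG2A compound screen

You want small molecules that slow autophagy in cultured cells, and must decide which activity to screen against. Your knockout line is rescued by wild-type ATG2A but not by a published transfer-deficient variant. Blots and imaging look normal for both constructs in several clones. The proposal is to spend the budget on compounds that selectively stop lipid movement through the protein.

This choice assumes that lost transfer explains the failed rescue. ATG2A also tethers membranes, and a correctly localised variant may reach one membrane without catching the second. Resolve this before ordering compounds.

1. Look for tethering data on your exact variant under relevant conditions. Several transfer mutants reportedly tether poorly. The evidence is one brief, unquantified in vitro observation of unknown relevance in cells, so it warrants a check without showing that transfer is dispensable.

2. If there are none, compare purified variant and wild type for capture of fluorescent liposomes by bead-bound membranes. This is the deciding experiment. Titrate the protein, because saturation can conceal a defect. Include a no-protein sample, because native vesicles can bind liposomes unaided.

3. Measure transfer with identical lipids, vesicle sizes and partners, since WIPI4 and membrane-anchored LC3B enhance both activities. Use donors with 2% each of NBD- and rhodamine-labelled lipid, and divide NBD fluorescence by its value after detergent. This cannot replace step 2, because weak tethering also lowers transfer.

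4. On beads, correct for the amount of donor bound. Calculate R = (dequenching dye signal − bleed-through) / quencher-channel signal, and divide by R without protein. Values above one indicate dequenching beyond binding. If you measure lipid retained after washing, verify that the tether washes off and confirm by dequenching, since attached donors also fluoresce.

5. Decide what the screen can rest on. Preserved tethering with lost transfer and rescue supports transfer as the target. If tethering is impaired or untested, extra clones will not help. Record that the residues serve a function beyond targeting, consistent with a need for transfer, but that defective tethering cannot be excluded. The premise of a transfer-selective screen then remains unproven.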